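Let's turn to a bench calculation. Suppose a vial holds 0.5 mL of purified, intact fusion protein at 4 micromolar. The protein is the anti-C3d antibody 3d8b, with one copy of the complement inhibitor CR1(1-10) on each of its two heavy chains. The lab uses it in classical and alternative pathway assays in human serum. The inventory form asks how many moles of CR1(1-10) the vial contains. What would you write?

Multiply the moles of intact fusion by two. Four micromoles per liter times half a milliliter gives 2 nanomoles of fusion, and with two units on each molecule, that makes 4 nanomoles of CR1(1-10).

Now, some of you will remember that counting domains can go wrong with this very protein. It does so when we use the count to predict potency. In human serum, such fusions are some 6 to 12 times as potent per mole as soluble CR1(1-10) in the alternative pathway. In the classical pathway they remain potent, but that large gain is missing. To predict inhibition, we would titrate both proteins in both pathways, compare the monomer-to-fusion IC50 ratios, and begin by trying a separate expectation for each.

But look at what the form asks. It wants the amount of material, which is a matter of stoichiometry. The vial holds the same number of units whichever assay it is destined for, and our answer makes no claim about how well they work. Write down 4 nanomoles.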